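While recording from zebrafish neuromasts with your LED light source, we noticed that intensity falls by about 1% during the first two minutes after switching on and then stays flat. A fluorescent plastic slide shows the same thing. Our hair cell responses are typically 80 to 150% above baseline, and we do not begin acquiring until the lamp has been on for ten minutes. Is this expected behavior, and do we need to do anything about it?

Yes, this is expected, and you don't need to change anything. LEDs become slightly less efficient as they warm up, so output commonly dips a little after switching on and then levels off once the temperature settles. Seeing the same thing on a plastic slide points to the light source rather than your fish.

The drift is over about eight minutes before you start acquiring, so it doesn't enter your data. Even if it did, a slow 1% change would be negligible beside responses of 80 to 150%. Keep your ten minute warm-up and carry on recording.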